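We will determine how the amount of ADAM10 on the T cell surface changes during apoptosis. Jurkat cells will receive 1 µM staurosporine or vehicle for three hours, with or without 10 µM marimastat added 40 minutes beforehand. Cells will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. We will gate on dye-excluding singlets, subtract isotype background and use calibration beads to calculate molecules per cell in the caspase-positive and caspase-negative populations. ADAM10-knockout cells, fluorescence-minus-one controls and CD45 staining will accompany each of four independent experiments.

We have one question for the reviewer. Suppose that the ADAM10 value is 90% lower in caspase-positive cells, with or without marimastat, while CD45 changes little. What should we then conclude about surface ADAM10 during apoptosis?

The calibration beads convert fluorescence into bound PE molecules. Equating that with ADAM10 molecules assumes that 11G2 reaches and recognizes its epitope equally well on healthy and apoptotic cells, and none of the controls tests this. The knockout establishes specificity, while titration establishes saturation only of accessible sites.

Several other concerns are reasonably answered. Fixation and permeabilization can dim PE, but both populations are processed in one tube. Shrinkage or general membrane loss is unlikely to explain a 90% fall with CD45 preserved. Staurosporine inhibits many kinases and could alter trafficking independently of death, but caspase-negative cells in the treated sample have had the same exposure. Marimastat occupies the ADAM10 active site and could itself affect conformation, yet the fall also occurs without it.

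The persistence of the fall with marimastat argues against shedding by metalloproteases sensitive to that drug. It leaves internalization and selective release in vesicles open, and it is equally compatible with ADAM10 staying where it is. Apoptosis exposes phosphatidylserine and reorganizes the membrane, which could change the enzyme's conformation or its contacts with tetraspanins. An antibody applied to unfixed cells is sensitive to such changes, particularly when it carries PE, a protein larger than the antibody itself. CD45 would not reveal masking specific to ADAM10. The authors could therefore report that the enzyme disappears when it is actually present, and perhaps activated.

I would confidently conclude that accessible 11G2 epitope falls by about 90% on apoptotic cells, through a process insensitive to marimastat. I cannot tell from these data whether the amount of surface protein falls.

Before making that claim, the authors should biotinylate the surface of treated and control cells, capture the labeled proteins, and compare mature ADAM10 per cell on denaturing blots with an antibody to its cytoplasmic tail. Because the biotin reagent also labels the interior of leaky cells, they should use sorted, dye-excluding cells, identifying the apoptotic ones with a live-cell caspase probe. A comparable fall would support real removal from the surface, whereas a preserved signal would point to an altered or hidden epitope.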